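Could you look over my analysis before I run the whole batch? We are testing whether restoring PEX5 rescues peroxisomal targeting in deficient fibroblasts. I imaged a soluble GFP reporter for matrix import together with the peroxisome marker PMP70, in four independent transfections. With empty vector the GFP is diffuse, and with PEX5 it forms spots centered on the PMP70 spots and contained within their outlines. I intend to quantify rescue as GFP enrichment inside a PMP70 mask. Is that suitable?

Yes, go ahead. A mask undercounts recruitment when protein gathers next to an organelle, for example on neighboring vesicles, and that arrangement calls for a proximity measurement. Your GFP spots are centered within the peroxisome outlines, so the mask captures them.

Subtract the off-cell background, segment PMP70 consistently, and fill any holes in the masks. In each cell, divide mean GFP within peroxisomes by mean GFP in the rest of the cytoplasm. Average these ratios per transfection, then compare PEX5 with empty vector across the four replicates.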